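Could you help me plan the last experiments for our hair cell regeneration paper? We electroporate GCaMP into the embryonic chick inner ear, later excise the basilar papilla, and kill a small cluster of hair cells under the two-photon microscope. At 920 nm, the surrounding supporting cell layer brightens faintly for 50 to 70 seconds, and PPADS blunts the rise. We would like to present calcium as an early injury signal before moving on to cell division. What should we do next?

Start by ablating several papillae without GCaMP, keeping age, position, depth, power, gain and lesion size identical. Damaged mouse cochlea can produce a minute-long, PPADS-sensitive brightening without indicator, so neither observation identifies calcium. Evidence for this is sparse, and you must check whether chick tissue does it. In both groups, lesion fresh sites before and during PPADS. Compare absolute increases over the 30-second baseline, because ratios exaggerate changes in dim tissue. Claim calcium if the rise traces expressing cells and both it and its reduction by PPADS clearly exceed those without GCaMP.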